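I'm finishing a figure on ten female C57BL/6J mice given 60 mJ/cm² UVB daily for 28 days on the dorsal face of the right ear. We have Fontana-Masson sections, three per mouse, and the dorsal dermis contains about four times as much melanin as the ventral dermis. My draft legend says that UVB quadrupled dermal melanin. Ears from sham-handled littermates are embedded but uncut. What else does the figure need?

Cut those littermate ears, and stain and threshold them alongside fresh treated sections. Under this regimen, expect ventral dermal melanin to drop below normal while the total changes little. Given equal baselines and a constant total, your ratio R = 4 would mean just 2R/(1 + R) = 1.6-fold.

The evidence for this is limited, so measure it directly. Using per-mouse melanin area per millimeter of ear, plot dorsal, ventral and summed dermis relative to their sham counterparts, with confidence intervals. Your legend should claim an overall increase only if the sum rises.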